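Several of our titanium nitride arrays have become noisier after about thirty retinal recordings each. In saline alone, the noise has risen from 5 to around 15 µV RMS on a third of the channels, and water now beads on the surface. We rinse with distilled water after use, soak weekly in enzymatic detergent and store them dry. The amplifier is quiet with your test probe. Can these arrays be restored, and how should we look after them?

They can probably be restored. Beading means the surface has become hydrophobic, usually from dry storage and organic residue, and poorly wetted titanium nitride has higher impedance and noise. Worn electrodes or damaged insulation are less likely, but are permanent.

Try this on one array first:

1. Wipe the outer contact pads with alcohol, then rotate the array in the amplifier if its layout allows. Noise that stays with the same amplifier channels suggests poor pin contact.
2. Inspect the electrodes under a microscope and measure impedance at 1 kHz if you can. A 30 µm electrode is typically below 100 kΩ, and a 10 µm one a few hundred.
3. Soak overnight in fresh 1% Tergazyme at room temperature, then rinse thoroughly with distilled water.
4. Rinse briefly with 70% ethanol to wet the pores, rinse with water again, and leave in saline overnight before retesting.
5. If water still beads, dry the array and give it one to two minutes of low-power air plasma, then fill it immediately. Use this sparingly, since it can oxidise the electrodes. Without a plasma cleaner, an hour under serum-containing medium improves wetting, though it won't remove residue.

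Success means water spreads and noise returns to near 5 µV. Electrodes that stay noisy after two rounds, especially if they look pale or patchy, have probably lost their coating. Exclude those channels, or replace the array if they cover the area you need.

From now on, rinse as soon as the retina comes off and use enzymatic detergent after every recording day, because vitreous and protein are much harder to remove once dry. Store the arrays with the electrodes under sterile distilled water, in the dark at 4 °C, changing the water weekly. Avoid sonication, bleach, strong acids or alkalis, and touching the electrode field. Logging saline noise before each experiment will show you when an array needs attention.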